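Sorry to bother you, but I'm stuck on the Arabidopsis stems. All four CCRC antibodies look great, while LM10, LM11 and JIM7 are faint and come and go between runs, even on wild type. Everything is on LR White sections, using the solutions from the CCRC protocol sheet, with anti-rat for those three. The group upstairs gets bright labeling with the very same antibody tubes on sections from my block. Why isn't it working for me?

I'd suspect the salt in your buffer first, then your anti-rat secondary. The result upstairs clears the primaries and the block, and your CCRC antibodies are mouse, so they tell you nothing about the anti-rat.

Check your sheet. The usual CCRC recipe has 500 mM NaCl, which can make LM and JIM labeling faint and inconsistent, probably by weakening binding. Keep it for the CCRC antibodies, and put the other three on separate slides with 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl (5.84 g/L). Ordinary PBS should also do. Use the lower salt for every wash and for diluting the secondary, since the bound primary sits in that too, and preferably for the block and primary as well. Block in 3% milk for 30 minutes, give the primary 1 to 2 hours at 1:10 and the secondary an hour at about 1:100 in the dark, with three 5 minute washes after each. Keep the sections wet, mount in antifade and image that day.

The secondary could have suffered from age or repeated thawing, or simply be a poor match. Use a fresh anti-rat IgG (H+L), since Fc-specific versions can miss rat IgM primaries. One heavily cross-adsorbed against mouse can also give weaker signal.

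Not every antibody need be salt sensitive, but one run should settle it. Borrow some secondary from upstairs, and label neighbouring sections with LM11 in all four combinations of 100 or 500 mM NaCl and their secondary or yours. Use separate slides for the two buffers, each with a no-primary control because lower salt may raise background, and compare the xylem and interfascicular fibres at one exposure. If brightness follows the buffer, repeat your earlier labeling with all three in low salt. If it follows the secondary, order the one they use.

If all four are faint, look at one of their bright slides on your microscope, especially if your anti-rat carries a different dye from your anti-mouse. If their slide looks dim, the problem is your filters or illumination. If it looks bright, do a run alongside them with their full protocol, checking primary dilution, incubation times and any pretreatment.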